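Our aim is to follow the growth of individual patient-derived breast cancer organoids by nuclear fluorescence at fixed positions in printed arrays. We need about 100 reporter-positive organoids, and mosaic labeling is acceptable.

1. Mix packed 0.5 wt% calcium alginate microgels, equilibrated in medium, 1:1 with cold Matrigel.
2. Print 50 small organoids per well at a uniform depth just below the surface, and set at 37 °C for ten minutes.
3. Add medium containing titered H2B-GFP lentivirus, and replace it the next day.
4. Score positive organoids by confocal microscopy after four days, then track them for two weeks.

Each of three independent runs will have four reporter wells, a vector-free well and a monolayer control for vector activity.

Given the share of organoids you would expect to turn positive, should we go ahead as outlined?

Four reporter wells of 50 organoids over three runs give 600 organoids, so about one in six must turn positive. Because mosaic labeling counts, that is a modest demand. If a small organoid exposes 50 cells, transducing just 1% of them would label about 40% of organoids, and 5% would label over 90%.

My main doubt is whether virus added after gelation will reach them. A lentiviral particle is about 100 nm across, large enough for Matrigel to hinder it considerably, and organoids deep in an ordinary dome often transduce poorly. In free medium, it would diffuse nearly a millimeter in a day. Slowed tenfold, it would cover about 300 µm, and slowed a hundredfold, about 90 µm. Depth therefore matters greatly, but these organoids all sit just below the surface, within plausible reach during the hours the vector stays active.

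I would not expect virus to pass through the alginate microgels themselves. It can go around them, however, and the medium carried between the packed particles should somewhat dilute the Matrigel filling those spaces. Mixing also leaves less protein matrix overall to trap particles. I can't calculate the resulting permeability, but I see no reason to assume a complete barrier over so short a path.

Four days should be enough for integration and visible H2B-GFP, and an integrated reporter will persist through two weeks of division. Nuclear localization and the vector-free well should distinguish real signal from autofluorescent debris. The monolayer will show whether the vector is active, so a bright monolayer beside dark organoids would point toward delivery or the susceptibility of these cells. With mosaic labeling, green nuclei will represent the labeled lineages rather than every cell, a limit the aim already accepts.

I expect a substantial share to turn positive, quite possibly more than half, although I am much surer of clearing one in six than of any particular percentage. Even 30% would give 180 organoids, leaving room for losses during tracking. The first run will also show within four days whether it is supplying its share of about 34, so a separate pilot would add little. I would go ahead as outlined.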